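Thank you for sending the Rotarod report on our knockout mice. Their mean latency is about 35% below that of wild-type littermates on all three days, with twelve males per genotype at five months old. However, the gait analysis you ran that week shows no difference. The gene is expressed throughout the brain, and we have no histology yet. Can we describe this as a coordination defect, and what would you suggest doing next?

Not yet. I would call it "impaired Rotarod performance", since weight, strength, stamina and motivation also affect latency. Normal gait doesn't exclude a coordination defect, because level walking is much less demanding. A similar gap on all three days suggests a performance problem more than a learning one.

I would proceed in this order:

1. Plot latency against body weight within each genotype. Heavier mice fall sooner, so include weight as a covariate if the groups differ. Check any notes or videos for jumping and passive rotation.
2. Measure grip strength and wire hang to look for weakness, and run a 20-minute open field for altered activity.
3. Run beam walking on 12 mm and 6 mm beams, with two training days and three filmed trials, scoring hindlimb slips blind. This is the most useful new experiment, and ladder walking is a good substitute if they won't cross.
4. Collect tissue after behavioural testing, starting with Nissl, calbindin for Purkinje cells and GFAP. Examine the cerebellum and striatum first, adding spinal cord, nerve and muscle if the mice are weak.

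More slips with normal strength, unexplained by weight, would justify "impaired motor coordination and balance", even with normal histology. If the beam is normal too, keep the narrower wording and retest at eight or nine months before taking tissue, in case the phenotype progresses.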